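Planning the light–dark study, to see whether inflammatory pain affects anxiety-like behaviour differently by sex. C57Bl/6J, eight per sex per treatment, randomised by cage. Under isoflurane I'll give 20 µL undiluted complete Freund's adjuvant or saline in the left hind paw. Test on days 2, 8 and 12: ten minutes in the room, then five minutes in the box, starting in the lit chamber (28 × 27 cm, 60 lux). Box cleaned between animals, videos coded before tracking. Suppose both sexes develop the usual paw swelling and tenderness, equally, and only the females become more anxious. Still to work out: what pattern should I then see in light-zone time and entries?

A mouse placed in the lit chamber has long since cleared the isoflurane, but its paw is still tender. It finds the doorway within a few body lengths, then repeatedly chooses between shelter and exploration.

Soreness could discourage those trips, mimicking anxiety, or delay the first escape, inflating light time. However, a mouse guarding one paw still crosses 28 cm in seconds, a small part of 300 seconds. Reduced walking could trim entries, especially on day 2, but should affect the division of time less. Equally sore males also provide a comparison, since impairment alone would need to affect females much more to create the sex difference.

By days 8 and 12 the box is familiar, and 60 lux is only mildly aversive. This may shrink differences, although saline controls share the same experience.

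The expected pattern is therefore less light-zone time and generally fewer entries in adjuvant-treated females than in saline females, with treated males close to saline males. This should be tested as a sex-by-treatment interaction, with light time as the main measure. A modest early fall in entries in both sexes would be compatible with soreness, which tracked walking speed can help confirm.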